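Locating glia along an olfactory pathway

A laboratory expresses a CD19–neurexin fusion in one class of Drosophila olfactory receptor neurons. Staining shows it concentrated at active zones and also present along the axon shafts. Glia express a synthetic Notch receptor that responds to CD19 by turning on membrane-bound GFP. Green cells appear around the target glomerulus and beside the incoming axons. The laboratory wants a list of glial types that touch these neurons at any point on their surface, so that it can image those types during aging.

The existing construct suits this job, and the labeling can be read in the usual way, as evidence of contact.

Neurexin fusions cause trouble when labeled cells are taken to be synaptic partners. Despite enrichment at active zones, they can label unconnected neurons, including projection neurons of other glomeruli, probably because ligand elsewhere on the axon also activates the receptor. A synaptic map therefore calls for testing against known non-partners, starting with synaptobrevin and syndecan fusions. Here, however, the question concerns touch anywhere on the neuron. A glial cell activated by an axon shaft is a correct answer, so there is no reason to rebuild the ligand or screen it for synaptic specificity.

Proceed as follows.

1. Raise experimental flies alongside siblings that lack the ligand driver, keeping age and temperature the same.
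2. Stain both groups for GFP, the ligand and a neuropil marker, and image them with identical settings.
3. Stain for the tagged receptor to establish which glial types are able to respond.
4. Classify the green cells by position, shape and glial markers, and follow their processes to the donor axons.
5. For each type, report the fraction of antennal lobes in which it is labeled, next to the same fraction for the driverless siblings.
6. Take the types labeled clearly above background forward to the aging experiment, describing them as contacting glia.

An unlabeled type may still touch the neurons, since low receptor expression or sparse ligand at the contact can leave the reporter off. Reports on these tracing tools are also mixed across laboratories, so check in your own images that the labeled processes do reach the axons. With those routine controls, the green cells provide the list that the laboratory needs.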